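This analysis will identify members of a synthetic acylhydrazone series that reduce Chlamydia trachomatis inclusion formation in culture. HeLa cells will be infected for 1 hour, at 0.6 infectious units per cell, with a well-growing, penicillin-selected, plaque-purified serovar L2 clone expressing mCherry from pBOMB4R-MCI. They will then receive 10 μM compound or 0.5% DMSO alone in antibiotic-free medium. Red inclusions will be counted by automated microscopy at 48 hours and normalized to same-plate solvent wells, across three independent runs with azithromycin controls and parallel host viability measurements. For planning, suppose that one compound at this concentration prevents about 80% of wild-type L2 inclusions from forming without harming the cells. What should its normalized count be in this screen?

Preventing 80% of inclusions leaves 20% of the solvent count, provided that the reporter strain responds like the wild type and its inclusions remain visible.

The plasmid and mCherry could impose a burden that changes susceptibility. However, this clone grows well, and any baseline growth cost is shared by the solvent wells. A substantial change would require an interaction with the compound itself. The obvious candidate is the beta-lactamase used for selection, but it hydrolyses beta-lactam rings and is not expected to attack an acylhydrazone. Penicillin is also absent during the assay, so it cannot contribute a combined effect.

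Removing selection raises the possibility of plasmid loss, which would leave inclusions unlabelled. These shuttle vectors carry the native chlamydial plasmid's maintenance functions, and 48 hours covers about one developmental cycle of a selected, plaque-purified clone. An inclusion would remain red even if a minority of its bacteria lost the plasmid, and any nonfluorescent fraction in the inoculum would cancel on normalization.

Counting can also be slightly nonlinear, because several bacteria entering one cell generally produce a single fused inclusion. At 0.6 infectious units per cell, Poisson statistics predict that about 45% of cells are infected. If the compound independently stopped 80% of individual bacteria, about 11% would remain infected, giving a ratio of 0.25. That is a small difference, and the stated 80% already refers to inclusions.

The normalized count should therefore be about 0.2, or 20% of the DMSO wells, with host viability near control levels. The compound should register as a clear inhibitor.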